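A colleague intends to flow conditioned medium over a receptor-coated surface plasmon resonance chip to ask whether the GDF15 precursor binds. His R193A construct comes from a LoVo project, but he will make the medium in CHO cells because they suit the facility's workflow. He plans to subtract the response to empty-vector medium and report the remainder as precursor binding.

That subtraction would leave any binding by cleaved mutant in the signal. R193A restrains processing in LoVo, SW480 and HCT116, but Caco-2 retains a mature-sized band, so CHO needs its own test. He should express wild type and mutant there with C-terminal tags, then compare the media by anti-tag detection on one reducing blot. Mature-sized material in both lanes signals an incomplete block, and the first thing to try is a scan of the complete precursor for potential backup sites. Book the instrument once the mutant medium shows negligible mature protein.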